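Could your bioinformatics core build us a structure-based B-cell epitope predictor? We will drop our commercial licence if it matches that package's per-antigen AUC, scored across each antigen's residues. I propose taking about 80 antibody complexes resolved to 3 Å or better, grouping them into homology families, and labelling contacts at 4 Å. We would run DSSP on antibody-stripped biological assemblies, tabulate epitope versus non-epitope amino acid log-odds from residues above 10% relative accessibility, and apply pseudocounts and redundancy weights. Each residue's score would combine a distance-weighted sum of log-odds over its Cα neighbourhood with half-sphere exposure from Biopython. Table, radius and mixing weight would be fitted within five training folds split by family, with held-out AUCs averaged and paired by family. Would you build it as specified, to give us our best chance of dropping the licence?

Let me start with how much information eighty complexes hold. At roughly fifteen to twenty contact residues each, I get about 1,400 positives, or seventy per amino acid before redundancy weighting. Rare residues will be noisy, but pseudocounts and a small model make that tolerable. Splitting by family and fitting within training folds deal with leakage, and stripping antibodies prevents epitopes from appearing buried.

What concerns me more is that the table is learned on exposed residues, while the AUC covers every residue. Roughly a third of the negatives will be buried, and these should be easy wins. If discrimination among surface residues is about 0.60, ranking all buried residues last gives an overall AUC near 0.73. If epitopes outrank buried residues only eighty percent of the time, that falls to about 0.67. Such a gap could decide the licence.

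The accessibility filter removes the table's knowledge that hydrophobic residues usually lie in the core. Leucine or phenylalanine may look neutral or favourable when exposed, and would carry that value into buried neighbourhoods, where the sum has perhaps twice as many terms. A table learned from all residues would instead push those neighbourhoods strongly downward.

Could half-sphere exposure repair this? It should recover much of the burial signal, and separating chemistry from geometry is reasonable. However, one mixing weight must then both suppress the core and balance the terms across the surface. A weight large enough for the first job may swamp the weak chemical signal in the second. Tuning the radius does not remove that conflict.

I would build it with one change: tabulate the log-odds from all antigen residues, dropping the 10% accessibility filter so that training matches the population being scored. I would keep half-sphere exposure and the family-based validation as proposed. I am moderately confident that the filter risks giving away useful AUC, although I cannot say whether removing it will be enough to match the commercial package.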